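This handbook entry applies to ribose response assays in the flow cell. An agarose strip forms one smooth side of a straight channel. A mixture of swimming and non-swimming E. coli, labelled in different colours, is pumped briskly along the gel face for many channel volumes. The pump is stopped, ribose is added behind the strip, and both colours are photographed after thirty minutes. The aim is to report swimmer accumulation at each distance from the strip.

Most people would divide by the non-swimmer profile, and here that is right. It fails when loading leaves stagnant, cell-free liquid beside a gel, which only swimmers cross quickly. Our pumping sweeps the face with suspension, replacing that liquid.

1. Count both colours in 10 µm bands from the gel edge, to resolve local accumulation.
2. Scale each profile to its distant plateau, because loading densities differ.
3. Divide swimmers by non-swimmers in each band, since both started out reaching the gel. Values above one indicate accumulation.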